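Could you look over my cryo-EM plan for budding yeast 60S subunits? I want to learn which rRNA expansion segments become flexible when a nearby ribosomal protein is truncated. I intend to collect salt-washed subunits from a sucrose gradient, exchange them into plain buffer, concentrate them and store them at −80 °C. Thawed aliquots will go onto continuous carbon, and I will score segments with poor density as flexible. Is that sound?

Keep sucrose in the frozen stock, and include a grid at about 1% sucrose in your first screen. With little sucrose, frozen human 60S can aggregate and lose peripheral rRNA order, even on carbon and with a core near 2 Å. The evidence is limited, so for yeast this is a risk to check, but it could mimic your flexibility. Split one pool between your buffer exchange and sucrose retained throughout, then compare maps at equal particle numbers, filtered to about 6 Å. Recovered density points to preparation. Score a segment as flexible only if classification finds it intact in distinct functional positions.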